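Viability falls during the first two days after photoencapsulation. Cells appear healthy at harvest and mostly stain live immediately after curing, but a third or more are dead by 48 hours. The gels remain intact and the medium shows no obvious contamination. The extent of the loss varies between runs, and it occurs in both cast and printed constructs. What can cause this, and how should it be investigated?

The likeliest cause is radical and light damage during curing. Injured cells can keep intact membranes for hours before undergoing apoptosis, so immediate staining overestimates survival. Measure irradiance at the sample, make fresh initiator, and use the lowest dose that gives a stable gel. A reasonable start is 0.05 to 0.1% LAP at 405 nm and 10 mW/cm² for 30 to 60 seconds.

Next is the precursor, through residual methacrylation reagents, incorrect pH or osmolality, or long holding times. Dialyse further if needed, aim for pH 7.4 and about 300 mOsm/kg, and add cells just before curing. Dense or thick gels can also starve cells, while nonadhesive polymers may need 1 to 2 mM RGD.

If your recipe contains dimethylacrylamide, most can remain unreacted after a short cure. It is less toxic cold, so cure and wash at about 4 °C before warming. Protection may vary with cell type and chilling stiffens some GelMA gels, so fix the chilling time and compare viability and stiffness with your usual routine.

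To separate these, plate one harvest as untreated cells and after exposure to precursor alone, light alone, and initiator plus light. The last tends to overstate damage because no polymer consumes the radicals. Alongside, cast 0.5 mm gels at your usual and half exposure, plus one set at normal thickness. Stain at 2, 24 and 48 hours, including cross sections.

Death that tracks exposure implicates curing, dead centres suggest transport, and death after precursor alone points to the material. If all gels do poorly despite healthy controls, try another polymer batch, added adhesion ligand and lower passage cells.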